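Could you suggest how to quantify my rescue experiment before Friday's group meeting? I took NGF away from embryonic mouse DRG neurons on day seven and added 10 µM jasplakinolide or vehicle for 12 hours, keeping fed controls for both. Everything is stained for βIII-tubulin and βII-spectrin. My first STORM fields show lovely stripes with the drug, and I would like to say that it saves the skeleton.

Those stripes show only the spectrin that stayed. Expect your dose to keep most regions ordered while leaving some bare. Deprivation alone scrambles the pattern without shrinking coverage, so you need two readouts.

Trace axons with the spectrin channel hidden. Stay distal, as even healthy proximal axons seem weakly periodic; that evidence is thin, so verify it in fed cultures. In widefield, calculate the fraction of traced length carrying spectrin. In STORM, score stained stretches as autocorrelation at 190 nm minus that at 95 nm, then repeat with gaps included. Present coverage beside order, using fed, drug-treated cultures to estimate the drug's own damage.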